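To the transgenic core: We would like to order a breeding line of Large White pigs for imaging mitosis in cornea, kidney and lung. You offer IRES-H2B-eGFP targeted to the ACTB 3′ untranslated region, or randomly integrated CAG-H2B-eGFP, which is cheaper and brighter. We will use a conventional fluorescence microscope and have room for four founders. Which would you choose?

The extra brightness comes from extra protein, and this protein is a structural part of the cell as well as a label. Raising the supply of such a component can carry a cost that appears only with age. Here, more light means more histone fusion, so the cheaper option could pass all our release checks and still leave you without breeders.

CAG-H2B-eGFP pigs can look normal at birth and develop disabling neurodegeneration at three to five months. The amount of fusion is probably to blame, though this isn't established.

Please order the ACTB version. Its signal is roughly half as strong, which your microscope will handle comfortably, and it gives healthy, fertile pigs. We will pick heterozygous colonies for uniform nuclear fluorescence and correct junctions. You should cross to wild types, since homozygotes are unassessed, and observe gait well beyond five months before increasing numbers.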